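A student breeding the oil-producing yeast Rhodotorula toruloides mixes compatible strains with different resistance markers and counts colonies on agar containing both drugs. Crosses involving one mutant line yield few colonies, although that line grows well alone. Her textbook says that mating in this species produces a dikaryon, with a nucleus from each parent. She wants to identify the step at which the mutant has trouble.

**1. A dikaryon carries both markers, so must scarce colonies mean scarce cell fusion?**

No. Counts reflect fusion multiplied by outgrowth, and holding both markers does not ensure growth. Cryptococcus deneoformans can make dikaryons but often fuses its nuclei early. Removing the nuclear fusion gene KAR5 from just one partner leaves roughly a quarter to a third of the colonies, with cell fusion intact.

**2. What should she measure?**

She should fluorescently label one parent's cytoplasm and score about 100 joined pairs for transfer, running wild-type, one-mutant and two-mutant crosses together. Each fused fraction divided by the wild-type fraction gives F. Each dilution-corrected ratio of double-resistant to total colonies, divided by the wild-type ratio, gives R.

**3. How should she read the results?**

Low F indicates defective cell fusion. Normal F with low R suggests loss afterward, and R/F estimates relative outgrowth if pairs form equally often. Evidence linking such loss to early nuclear fusion is narrow, so she should color the parental nuclei differently and watch when they merge and whether those cells grow.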